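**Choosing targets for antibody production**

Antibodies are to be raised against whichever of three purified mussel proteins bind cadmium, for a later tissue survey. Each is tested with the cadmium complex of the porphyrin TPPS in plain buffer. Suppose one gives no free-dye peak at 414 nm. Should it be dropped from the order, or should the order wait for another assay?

Hold the order and retest with 0.1% SDS in the reagent. Protein can shift the dye's maximum and may mask its release, so you could be discarding a good target. This SDS level can counter the shift better than lower levels. The shift rests on sparse evidence and the recipe on oyster samples, so check both for mussel.

**Retest.** Combine, at final concentrations, 0.05 mg/mL protein, 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. Scan between 400 and 450 nm for extra absorbance at 414 nm relative to water and 0.1 mg/mL lysozyme.

**Check for interference.** Leave out cadmium and compare dye alone with dye plus your highest protein load, with and without SDS. Any moved or resized peak should recover in SDS. The complete SDS reagent should peak at 432 nm and respond to a known binder.

**Decide.** Disregard the dye assay if any check fails. Even when all pass, SDS may have unfolded a binding site, so confirm by detergent-free, dye-free ultrafiltration with ICP-MS and order antibodies on that result.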